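Few offspring in an earthworm test might suggest a poor soil, when the worms are simply short of water. The standard moisture percentage suits artificial soil, but fine-pored natural soils grip water more tightly and need more. The remedy is to match suction, which is what the worms experience. Equal settings need not deliver equal conditions when the material changes.

**Exercise**

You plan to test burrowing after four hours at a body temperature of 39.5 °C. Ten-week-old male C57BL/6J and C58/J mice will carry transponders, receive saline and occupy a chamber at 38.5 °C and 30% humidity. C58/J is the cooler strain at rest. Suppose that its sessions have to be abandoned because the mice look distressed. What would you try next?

**Solution**

One setting is serving two kinds of subject, although it encodes the response of only one. The chamber temperature corresponds to the moisture percentage, the strain to the soil, and body temperature to suction. You might judge C58/J unable to tolerate a fever, when it is receiving more than the intended one.

The analogy cannot give the direction, which has to be known. C58/J mice exceed 40 °C at the 38.5 °C that suits C57BL/6J, and hold 39.5 °C at just 33.5 °C. Their cool resting state gives no warning, and a one-degree reduction is too timid.

Restart with two or three fresh C58/J mice at 33.5 °C, reading them every five minutes until stable. Raise the air by 0.5–1 °C only if they level off below target, and lower it if any nears 40 °C. Remove and cool any that reaches 40.5 °C or shows distress. Begin similarly low with every unfamiliar strain.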